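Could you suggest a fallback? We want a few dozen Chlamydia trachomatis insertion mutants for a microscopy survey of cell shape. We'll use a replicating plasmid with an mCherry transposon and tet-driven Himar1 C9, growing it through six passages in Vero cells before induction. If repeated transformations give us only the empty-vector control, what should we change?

Look at the long interval in which your cells must carry something harmful that is merely repressed. Repression lowers production without ending it, and a very active product makes the remainder count. Engineered T7 promoters in E. coli show this: add all the repressor you like, and output still settles above background.

Your remainder would be a little hyperactive transposase, sitting beside its own substrate. It probably cuts up the donor and occasionally hits an essential gene, removing rare transformants before you see them. You might then spend months improving DNA delivery that was already adequate.

Pick the enzyme by what the strain can sustain until induction, taking the most active one that passes. In Chlamydia, begin with Himar1 E137K, and add a theophylline riboswitch to the tet control. Make both changes, because C9 lines can disappear even with the riboswitch. Check growth under selection against empty vector for at least your six passages, and make up for the lower activity by inducing more cells.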